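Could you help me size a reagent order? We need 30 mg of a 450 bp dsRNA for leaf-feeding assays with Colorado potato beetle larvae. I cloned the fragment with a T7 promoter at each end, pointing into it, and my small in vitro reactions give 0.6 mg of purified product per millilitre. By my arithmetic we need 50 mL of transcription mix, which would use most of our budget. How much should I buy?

Rebuild the template before ordering. Your promoters send polymerases towards each other, which probably makes them interfere. Two outward-facing promoters, each with its own target copy, should give roughly three to seven times more, reducing your 50 mL to about 7–17 mL.

1. Assemble, from left to right, three leftward terminators, the target, a leftward T7 promoter, a 225 bp spacer, a rightward T7 promoter, the target again, and three rightward terminators. Keep both copies in the same orientation, or you will make only one strand. Confirm that both survive cloning.
2. Linearize in the backbone and transcribe 250 fmol per 20 µL for two hours at 37°C.
3. Digest with DNase and RNase T1, then purify. Terminators combined with this trimming leave fewer apparent multimers than run-off transcription.
4. Calculate micrograms as A260 × 46.5 × dilution factor × sample volume in mL, and multiply by the full-length fraction on a native gel.

The gain is established for few conditions, so divide 30 mg by your own pilot's full-length yield per millilitre, and order that volume.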